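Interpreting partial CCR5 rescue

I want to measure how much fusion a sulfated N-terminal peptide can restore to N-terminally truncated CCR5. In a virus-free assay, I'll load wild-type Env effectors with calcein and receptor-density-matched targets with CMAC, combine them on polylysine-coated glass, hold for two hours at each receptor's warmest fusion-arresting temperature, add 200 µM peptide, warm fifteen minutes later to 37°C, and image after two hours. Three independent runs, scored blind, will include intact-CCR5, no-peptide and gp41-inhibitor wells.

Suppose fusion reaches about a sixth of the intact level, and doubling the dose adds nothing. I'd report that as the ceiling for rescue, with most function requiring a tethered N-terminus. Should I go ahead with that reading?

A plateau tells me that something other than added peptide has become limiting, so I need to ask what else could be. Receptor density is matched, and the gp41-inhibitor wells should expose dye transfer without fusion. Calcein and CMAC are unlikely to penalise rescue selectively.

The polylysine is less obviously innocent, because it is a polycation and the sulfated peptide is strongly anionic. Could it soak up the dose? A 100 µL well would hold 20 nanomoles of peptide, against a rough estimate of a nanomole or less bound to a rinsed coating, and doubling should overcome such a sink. So the coating is an unlikely limit. What, then, does each receptor accomplish during the hold? Intact CCR5 has two hours to form complexes with Env while fusion is blocked. Truncated CCR5 probably cannot engage properly until peptide is bound, which leaves it only fifteen minutes. If that engagement is slow, warming sets unfinished assembly racing against Env inactivation, and a higher dose would not help once peptide binding is saturated. Going straight to 37°C would create the same race. Assembly needs time under arrest with all its partners present.

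One sixth could therefore understate rescue, and I would withhold that reading. I would compare late addition with 200 µM peptide present from cell mixing onward, holding for two hours at the warmest temperature that still arrests truncated CCR5 with peptide, then warming as planned.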